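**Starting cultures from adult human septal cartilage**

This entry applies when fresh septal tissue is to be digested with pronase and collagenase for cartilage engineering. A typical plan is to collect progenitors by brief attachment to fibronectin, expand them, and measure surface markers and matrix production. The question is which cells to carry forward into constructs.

Recording the adherent cells as rare, superior progenitors would misdescribe them. About half the digest adheres, with no detectable gain in short-term growth or in glycosaminoglycan content in unsupplemented alginate. Experience varies from lab to lab, so validate the step here.

1. **Split each donor's cells into unsorted, attached and unattached cultures.** Only a matched unsorted culture can show whether selection adds anything.
2. **Wash and count fibronectin and BSA wells after 20 minutes.** High attachment on fibronectin alone indicates widespread binding, while similar counts suggest nonspecific sticking.
3. **Size vessels to the yield.** If attachment is high, try 55% as a provisional figure, allow 35–70%, and adjust after your first digests. If it is low, use your own count.
4. **Stain the fresh digest and first-passage cultures.** CD44 and CD90 climb in all three populations, so positivity cannot demonstrate enrichment.
5. **Compare matrix, collagens I and II, and bone, fat and cartilage differentiation.** Evidence on the fractions' collagen expression and bone and fat formation is contradictory.
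6. **Carry unsorted cells forward** unless selection improves the outcome your project needs.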